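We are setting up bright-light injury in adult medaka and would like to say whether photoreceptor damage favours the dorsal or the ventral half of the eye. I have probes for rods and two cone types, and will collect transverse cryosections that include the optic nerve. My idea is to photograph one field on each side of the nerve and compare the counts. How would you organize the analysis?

Define the halves first, by tracing each section's full retinal arc and cutting the trace at half its length. Fields beside the nerve cannot stand for halves if the nerve is off centre.

In pigmented adult zebrafish it lies ventrally. After diffuse light damage in those fish, counts beside it find rod loss only dorsally, although the central rod lesion falls mostly ventral to the arc midpoint. That reversal cannot be assumed for medaka.

With the midpoint marked, outline the lesion for each probe separately, since subtypes can have different patterns. Use a fixed threshold for graded rod loss; a drop of at least 50% in rhodopsin in situ signal works in zebrafish. For each side, report 100 × lesion length ÷ half-arc length.

To learn whether the landmark matters in your fish, mark the rod borders once on sections containing the nerve. Split that same lesion at the nerve, then at the midpoint, and see whether the worse side switches. Whichever answer you get, base your statement about medaka halves on the midpoint values.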